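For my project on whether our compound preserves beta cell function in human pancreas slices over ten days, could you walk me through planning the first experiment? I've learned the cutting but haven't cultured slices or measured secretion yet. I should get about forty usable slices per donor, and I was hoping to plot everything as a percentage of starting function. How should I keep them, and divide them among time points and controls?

I'd use the first donor as a pilot to learn how quickly untreated slices decline, since preservation only shows against a loss. Practice the secretion assay on spares beforehand.

Keep slices on gas-permeable perfluorocarbon dishes coated with collagen and fibronectin, humidified at 30°C in 5% CO2. Membrane inserts are a fallback, but risk hypoxia when submerged and drying at the air-liquid interface. Use an established slice medium with about 5.5 mM glucose, insulin-free B27, antibiotics, 0.1 mg/mL soybean trypsin inhibitor, and 10 µg/mL each of aprotinin and chymostatin, changed every 8 to 12 hours.

Rest them about 24 hours before measuring day zero and starting treatment. Cutting temporarily blunts the glucose response, even after washing, so an unrested baseline can hide a later decline. The best interval is uncertain, so compare 24 and 48 hours on spares.

Assign eight slices to baseline, then eight each to vehicle and compound at days five and ten. Run each group as four pairs, balancing tissue blocks and visible islets. If you're short, drop day five.

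After a 90-minute wash in 3 mM glucose, collect 30 minutes each in 3 mM glucose, 16.7 mM glucose and 30 mM KCl, all at 37°C. Omit the compound throughout so acute stimulation doesn't mimic preservation, then extract with acid ethanol for insulin content.

Percentage of starting function works if you use each donor's rested day-zero mean, but show absolute secretion and content too, because a weak baseline inflates percentages. Retesting the same slices controls better for islet number, provided you can assay sterilely. Donors are your replicates, so plan on roughly five or six after the pilot.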